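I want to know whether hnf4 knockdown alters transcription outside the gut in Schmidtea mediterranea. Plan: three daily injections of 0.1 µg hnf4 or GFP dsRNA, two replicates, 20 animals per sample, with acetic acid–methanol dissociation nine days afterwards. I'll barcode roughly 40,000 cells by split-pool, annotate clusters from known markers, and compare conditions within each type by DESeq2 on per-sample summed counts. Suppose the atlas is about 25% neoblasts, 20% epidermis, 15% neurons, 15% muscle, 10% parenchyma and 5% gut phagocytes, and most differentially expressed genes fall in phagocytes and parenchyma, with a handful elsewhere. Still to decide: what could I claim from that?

A parenchymal cell encounters the dsRNA as it spreads through the animal, and any hnf4 it expresses declines over the following days. Injection wounds and fasting are shared with the GFP controls. On day nine, acetic acid–methanol fixes the cell as it is released, so it has little opportunity to mount a dissociation response and none to change transcription during barcoding. Its RNA should reflect its state in the animal.

One concern is that abundant cell types yield more significant genes simply through greater power. Each sample would contain roughly 2,500 neoblasts, 2,000 epidermal cells, 1,500 each of neurons and muscle, 1,000 parenchymal cells and 500 phagocytes. If abundance drove the result, the first four would lead, yet the two smallest groups do. Differences in RNA per cell could offset some of this, but would need to be severalfold to reverse the ranking so decisively. Abundance is therefore a poor explanation.

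The nine-day wait matters more for interpretation. During it, the parenchymal cell lives beside a gut that may be failing, and it could respond to altered nutrients or engulf debris. General sickness is unlikely to explain everything, since the better-sampled tissues barely respond. A local secondary response remains possible, although hnf4 expression in cathepsin-positive parenchymal cells also makes an intrinsic effect plausible.

The supported claim is that hnf4 knockdown alters transcript levels outside the gut, chiefly in parenchyma, alongside its effect on phagocytes, and that cluster size does not account for this pattern. Other tissues show little detectable change at day nine. The result does not establish that the parenchymal genes are direct HNF4 targets. Showing hnf4 expression in the responding subtypes and HNF4 motifs in accessible chromatin near those genes would begin to support that further claim.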